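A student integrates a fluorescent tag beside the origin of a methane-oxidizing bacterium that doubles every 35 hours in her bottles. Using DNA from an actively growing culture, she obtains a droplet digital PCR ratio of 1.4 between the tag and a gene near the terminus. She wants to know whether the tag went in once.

Origins are copied one replication period, C, before termini. DNA doubles every τ, so origins outnumber termini by 2^(C/τ). Slow growth does not guarantee a small exponent: with C half of τ, one tag reads 1.4.

Adjacent loci are copied together, which cancels this factor. She should therefore measure the tag against a single-copy gene within about 10 kb, outside the homology arms and vector. Since C is unknown, she should measure neighbor/terminus in stage-matched wild type instead of assuming a fork speed. There, native site/neighbor also gives her one-copy baseline.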